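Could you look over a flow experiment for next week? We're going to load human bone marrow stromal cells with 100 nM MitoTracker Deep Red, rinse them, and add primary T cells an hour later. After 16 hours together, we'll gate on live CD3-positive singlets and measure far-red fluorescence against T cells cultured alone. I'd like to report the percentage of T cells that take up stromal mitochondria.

Recently stained donors can pass dye passively to their neighbors, so a T cell could enter your positive gate without acquiring a mitochondrion. T cells cultured alone won't reveal this. The washout needed for your cells on a cytometer isn't established, so begin with a pilot.

Stain and thoroughly wash two sets of stromal cells, and rest them in dye-free medium for 1 or 24 hours. Let each set condition fresh medium for 16 hours, alongside unstained donors. Filter the media, incubate T cells in them, and acquire at your intended settings, using the unstained-donor medium as the baseline.

If only the 1-hour medium stains, adopt the 24-hour rest. If the 24-hour medium stains too, try less dye, a longer rest or a genetic label. If neither stains, your same-day schedule is reasonable.

Pencil in staining the day before, with a 24-hour rest and a final wash, as the first schedule to try. Then confirm your key result with stromal cells expressing a mitochondrially targeted fluorescent protein, which also addresses dye crossing at cell contacts.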